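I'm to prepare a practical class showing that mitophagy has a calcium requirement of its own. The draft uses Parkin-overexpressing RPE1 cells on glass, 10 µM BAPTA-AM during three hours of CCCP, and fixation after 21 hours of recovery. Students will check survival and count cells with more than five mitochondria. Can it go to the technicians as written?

The whole demonstration is one comparison at an inherited dose, with nothing monitoring the machinery that the chosen process shares with others. If a blocker impairs that too, its target collects the credit for both. Neurophysiologists meet this when T-type calcium channel blockers also lower the dendritic voltage spike, probably reducing entry through other channels, so they measure the spike as well.

For me, the thing to measure is general autophagy. Healthy-looking cells could keep their mitochondria because degradation has stopped altogether, and the class would draw an unsupported conclusion from convincing slides.

So it isn't ready. BAPTA-AM at 10 µM can suppress autophagic flux in these cells. At 5 µM it inhibits clearance more modestly without detectably affecting flux, although that rests on little evidence. I'll run vehicle, 2.5, 5 and 10 µM, with and without CCCP, and blot LC3 from paired wells given 200 nM bafilomycin or none for two hours. The class will get a dose that slows clearance while the normalised LC3-II difference stays close to vehicle.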